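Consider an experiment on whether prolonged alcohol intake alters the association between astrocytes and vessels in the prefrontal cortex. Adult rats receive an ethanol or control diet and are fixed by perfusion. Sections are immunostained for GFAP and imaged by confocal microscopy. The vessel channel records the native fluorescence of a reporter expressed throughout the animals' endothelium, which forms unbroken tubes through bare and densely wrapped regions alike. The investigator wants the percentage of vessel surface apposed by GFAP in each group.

A coverage measurement is sound only if a vessel's chance of being detected does not depend on how well it is covered. This condition can fail when collagen IV immunostaining defines the vessels in perfusion-fixed rat brain. Segments rich in GFAP often stain weakly for collagen, and their omission lowers the estimate. Here the outline comes from an endothelial reporter that remains visible under dense wrapping. The standard procedure of masking the vessel channel and measuring nearby GFAP is therefore appropriate.

Begin by sampling fields systematically within the same cortical layers of every animal. Keep acquisition settings constant, avoid saturation, and use a depth range over which GFAP staining is even. Conceal the treatment assignments during analysis.

Next, threshold the reporter by a uniform rule, fill the lumens, and reconstruct the outer surface of the vessels. Leave out the cut ends at the image borders. Threshold GFAP as a separate object, and inspect both reconstructions against the original optical sections.

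Then define contact. The basement membrane and any mural cells lie between endothelium and astrocyte, so the two signals need not overlap. Measure their separation at sites of obvious apposition, select a distance that reflects it, and apply that distance to all specimens.

Finally, pool the fields belonging to each rat and calculate:

Coverage (%) = 100 × vessel surface area within the selected distance of GFAP / total vessel surface area.

The animal is the unit of replication, and the ethanol and control values can be compared directly, with an interval estimate for their difference. No additional vessel stain or adjustment for missing segments is required. The result describes apposition by GFAP-containing processes. Because GFAP does not fill the whole astrocyte, questions about the fine structure of endfeet call for electron microscopy.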